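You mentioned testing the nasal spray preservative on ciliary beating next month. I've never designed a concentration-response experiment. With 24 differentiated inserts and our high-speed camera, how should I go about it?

I'd use six concentrations, a vehicle and a positive control, with three inserts each, and compare every insert with its own baseline.

- Choose roughly threefold steps that bracket the product concentration. For benzalkonium chloride, typically used at 0.01 to 0.02%, try 0.0001, 0.0003, 0.001, 0.003, 0.01 and 0.03%.
- Dilute in buffered saline, matching pH and osmolality. Chlorobutanol at 0.5% is a suitable inhibitory control.
- Wash off mucus the day before. Equilibrate at 37°C for 20 minutes before filming, because temperature strongly affects beating.
- Record five preset fields per insert at about 200 frames per second for two to three seconds.
- Apply a fixed, warm apical volume, around 20 µL for a 6.5 mm insert. Randomise the order and stagger dosing to keep exposure times equal.
- Film at 15 and 60 minutes, then rinse. At 24 hours, collect basolateral medium for LDH, refilm, and measure TEER and resazurin viability. Your top doses may kill, and largely dead tissue can still give plausible frequency and active area readings.

Report inserts with low viability plus high LDH or collapsed TEER as cytotoxic, and omit them from both ciliary fits. No cutoff is validated, so start at 50% of vehicle viability and check against histology.

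In surviving inserts, measure active area as well as frequency, since stopped cilia vanish from frequency averages. Average the fields to give one value per insert, normalise to baseline and vehicle, and fit a four-parameter logistic curve against log concentration. If too few concentrations remain, report the highest without an effect and the lowest with one.

If the active range is unknown, spend four inserts on a tenfold pilot and drop to five concentrations, with two positive controls. Rehearse the timing on empty inserts, and treat this EC50 as provisional until you've tested about three donors.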